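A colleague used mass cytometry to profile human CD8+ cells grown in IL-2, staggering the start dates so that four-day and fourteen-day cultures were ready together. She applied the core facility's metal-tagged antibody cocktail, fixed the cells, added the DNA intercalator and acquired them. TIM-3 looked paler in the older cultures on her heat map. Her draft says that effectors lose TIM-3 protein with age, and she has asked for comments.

Add a measurement of total TIM-3 before keeping that sentence. The cocktail went on before the membranes were opened, so it labeled surface protein alone, and metal tags do nothing to change that. Older effectors can carry much of their TIM-3 internally, which means a paler square is compatible with more protein per cell.

Repeat the run with paired samples at each age. Apply the cocktail to both with anti-TIM-3 at saturation, then fix, permeabilize and block them identically. Give one a second incubation with the same TIM-3 conjugate and its partner buffer alone. Confirm that the epitope survives, and use similarly treated TIM-3-negative cells to set the dose and background.

Using untransformed, background-corrected medians, divide old by young for each donor, once for surface and once for total. A declining surface-to-total ratio would suggest redistribution, although it is not a literal fraction.

Support for this pattern comes from a single culture system, so check the totals by whole-cell western blot. For now, the draft can claim only reduced surface TIM-3.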